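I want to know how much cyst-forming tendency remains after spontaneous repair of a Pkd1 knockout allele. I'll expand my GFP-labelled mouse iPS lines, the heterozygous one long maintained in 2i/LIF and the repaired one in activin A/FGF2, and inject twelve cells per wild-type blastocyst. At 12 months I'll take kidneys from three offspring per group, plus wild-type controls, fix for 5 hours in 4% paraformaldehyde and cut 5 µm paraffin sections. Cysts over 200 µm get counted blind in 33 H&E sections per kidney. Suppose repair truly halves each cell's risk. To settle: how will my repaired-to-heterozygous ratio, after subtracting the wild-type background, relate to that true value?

A chimera's cyst count depends on both the risk per donor cell and the number of donor cells in its kidneys. The ratio therefore equals 0.5 only if both lines contribute equally, and even a twofold difference could erase or mimic the effect of repair.

The media make a much larger difference likely. Besides supporting growth, they set developmental state. 2i/LIF keeps mouse cells naive and able to join the blastocyst epiblast, whereas activin A/FGF2 makes them primed, like post-implantation epiblast. Primed cells injected into blastocysts mostly die or fail to integrate, and injecting twelve will not overcome this. Prolonged 2i can erode imprints and karyotype, reducing the heterozygous line's contribution, but that is usually a lesser handicap.

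Provided the heterozygous line contributes, the background-subtracted ratio should be near zero, well below the true 0.5. The repaired group will have essentially wild-type kidneys, falsely suggesting complete rescue. Both lines should be brought to the same naive conditions, by resetting or rederiving the repaired line, and checked for karyotype and chimera formation before the year-long wait. Cysts should then be expressed per donor-derived tubular area, measured by anti-GFP immunostaining because paraffin processing largely destroys GFP fluorescence. Normalisation alone cannot rescue kidneys lacking donor cells.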